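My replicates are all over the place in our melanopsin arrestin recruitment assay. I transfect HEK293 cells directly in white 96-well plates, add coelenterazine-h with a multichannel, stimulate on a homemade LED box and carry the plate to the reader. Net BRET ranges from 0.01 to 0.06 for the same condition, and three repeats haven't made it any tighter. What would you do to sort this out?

I'd fix the timing first. Recruitment changes while you carry and read the plate, and white plastic can glow after blue illumination, so each well is caught at a different point on both curves.

Run one diagnostic plate from a single batch of transfected cells, including donor-only and medium-only wells, and read it repeatedly after stimulation. Decaying counts in medium alone indicate afterglow. On repeat plates, a pattern that follows read order means timing, while one that follows position on the box means illumination.

- Standardize the delay with a timer, stimulating and reading a few wells at a time. Read at the plateau, and use black plates if afterglow persists and counts allow.
- Transfect in bulk, then replate the next day at about 30,000 to 50,000 cells per well on poly-D-lysine to even out expression.
- Map the LEDs with a power meter and add a diffuser, aiming for uniformity within 10%.
- Stagger substrate addition so every well gets 5 µM for the same 5 to 10 minutes. Keep pulses brief, since it is light-sensitive.
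- Supply retinal consistently, typically 1 to 10 µM 9-cis for an hour, and work under dim red light.

Calculate net BRET against equally illuminated donor-only wells. If your donor is RLuc8, seconds of light near 440 nm can briefly dim it and may shift the ratio, so if those wells dip and recover, try 490 nm LEDs or wait about two minutes before reading. If scatter persists, test a ligand-activated receptor with the same arrestin. Tight replicates there point to illumination or retinal handling.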